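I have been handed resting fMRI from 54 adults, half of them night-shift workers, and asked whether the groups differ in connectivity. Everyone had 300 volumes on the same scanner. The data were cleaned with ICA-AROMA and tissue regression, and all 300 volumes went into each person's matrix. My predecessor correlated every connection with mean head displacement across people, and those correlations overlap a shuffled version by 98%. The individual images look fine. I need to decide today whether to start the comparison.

I should accept the motion check and compare the groups. I would need more if frames had been scrubbed, because an average over the surviving frames hides the worst movements and does not measure data loss. Then I would also test connectivity against frames removed and proportion retained. Here, though, everyone contributes all 300 volumes, so the average covers every movement and there is no loss to correlate with anything. I will report the 98% as showing little widespread linear association with mean motion, and fit the planned model.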